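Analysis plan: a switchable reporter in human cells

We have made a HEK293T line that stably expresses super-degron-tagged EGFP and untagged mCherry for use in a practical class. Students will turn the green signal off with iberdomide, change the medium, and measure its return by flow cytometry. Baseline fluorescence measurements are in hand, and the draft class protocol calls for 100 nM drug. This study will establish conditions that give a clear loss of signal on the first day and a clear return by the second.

Whether tagged EGFP stays restored after washout depends on the dose used to remove it. In mouse cells, 0.1–1 μM gives a rise at 3 h that reverses by 6 h, even with another wash. About 10 nM depletes nearly as fast and permits lasting recovery to roughly 70%. Human cells can be 10–100 times more sensitive, so we will replace the draft dose with a lower titration and verify recovery in our own line.

We will treat for 6 h with 0.01, 0.1, 0.3, 1, 3 and 10 nM and carry every dose through washout. Controls will be identically washed vehicle wells and wells left in drug. Samples will be taken before dosing and 0, 3, 6 and 24 h after washout.

The outcome will be (EGFP − background)/mCherry, from geometric means of mCherry-positive cells, divided by the vehicle value. We will adopt the lowest dose that removes at least 80% of the signal and whose 6 h and 24 h outcomes stay near or above its 3 h outcome. Any relapse will prompt a dose reduction before additional washing.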